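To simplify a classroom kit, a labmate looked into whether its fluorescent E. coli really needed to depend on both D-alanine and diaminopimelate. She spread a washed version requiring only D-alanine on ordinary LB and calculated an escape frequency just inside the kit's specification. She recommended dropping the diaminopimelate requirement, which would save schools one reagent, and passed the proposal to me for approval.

I would keep both requirements for now. Her narrow margin could conceal a roughly tenfold undercount, since escapees with poorly built walls probably lyse on LB. She should test both versions side by side on LB and on brain-heart infusion agar protected with 100 g/L sucrose and 5 mM magnesium sulfate. Once colony numbers settle, she should verify escapees on the agar that produced them and divide by viable counts from matching supplemented plates. The simpler strain qualifies only if its higher frequency, allowing for uncertainty, still meets the specification.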